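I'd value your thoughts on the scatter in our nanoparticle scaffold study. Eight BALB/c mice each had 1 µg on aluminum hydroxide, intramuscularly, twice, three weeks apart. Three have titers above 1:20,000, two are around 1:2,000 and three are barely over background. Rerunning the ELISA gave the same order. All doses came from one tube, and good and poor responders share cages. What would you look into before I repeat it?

My first suspect is uneven delivery, since the repeat ELISA and shared cages argue against assay or cage effects.

1. Alum settles within minutes, even in syringes. Compare titers with injection order, then resuspend and load each dose separately.
2. Mouse intramuscular injections easily miss or leak. Practice with dye on a cadaver, and use one operator, anesthesia and an insulin syringe.
3. One microgram may be near the response threshold, magnifying small differences. Test a higher dose.

Before repeating, check adsorption by running the formulation's supernatant on a sensitive gel. Then compare carefully delivered 1 and 5 µg doses, bleeding before the boost too. If both tighten, delivery was the likely problem. If only 5 µg does, it was dose. If neither does, check particle integrity and try AddaVax.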